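Maleimide labeling is meant to put one dye on one cysteine of a protein. If that cysteine is blocked and the incubation is prolonged, dye accumulates on amines instead, yielding a fluorescent but wrongly labeled product. In general, forcing conditions reach additional sites, and getting a signal does not prove that the intended reaction produced it.

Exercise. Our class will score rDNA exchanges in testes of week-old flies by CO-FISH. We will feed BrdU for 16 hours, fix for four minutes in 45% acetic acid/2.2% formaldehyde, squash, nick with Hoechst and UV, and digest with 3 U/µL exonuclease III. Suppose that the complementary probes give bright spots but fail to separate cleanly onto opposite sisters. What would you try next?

Solution. Look for a treatment harsh enough to act outside the chosen target. The BrdU strand corresponds to the cysteine, and the unlabeled strand to the amines. Acid probably nicks both, exposing both to the enzyme, so the overlapping colors could be misread as exchanges. Digesting for longer would no more restore selectivity than leaving the dye overnight.

Change the fixative first, since even brief exposure to 45% acid can permit hybridization regardless of BrdU. Keep the time at 4–5 minutes, but use 13% acetic acid/4% formaldehyde. Repeat with and without BrdU feeding. Unlabeled tissue should be blank, and labeled chromosomes without exchange should carry one probe on each sister.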